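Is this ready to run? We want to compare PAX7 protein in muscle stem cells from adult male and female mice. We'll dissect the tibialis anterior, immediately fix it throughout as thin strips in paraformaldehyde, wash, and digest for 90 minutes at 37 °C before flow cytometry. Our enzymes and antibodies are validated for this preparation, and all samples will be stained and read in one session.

Day-to-day drift in fluorescence is the usual objection, but your single session removes it.

A less obvious issue is the lengthy dissociation ahead of a measurement of native state, because cells can change in response to being extracted. When fresh muscle is digested, its stem cells lose PAX7 and activate p38 and JNK, kinases that impair survival and engraftment. Live preparations therefore get 10 µM SB202190 and 2.5 µM SP600125, with only 40 minutes of digestion.

Such a response needs working kinases in a living cell. Your strips are fixed through before they meet the enzymes, so the incubation has nothing to provoke. Go ahead with the full 90 minutes and no inhibitors, and run the comparison as written.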